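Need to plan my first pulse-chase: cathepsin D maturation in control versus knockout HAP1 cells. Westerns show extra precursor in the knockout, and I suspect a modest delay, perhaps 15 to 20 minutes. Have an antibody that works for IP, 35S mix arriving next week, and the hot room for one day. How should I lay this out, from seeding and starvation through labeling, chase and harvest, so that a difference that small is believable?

Use a short pulse, sample densely while the precursor is being converted, and run three independent cultures per line side by side. I would chase for 0, 30, 45, 60, 75, 90, 120 and 240 min. That makes 48 samples, so rehearse cold and check beforehand that your IP clears the lysate.

Two days ahead, seed roughly 200,000 cells per well in poly-lysine-coated six-well plates, adjusting each line to reach 70 to 80% confluence. Use one plate per time point, with three wells of each genotype, so they share any handling error. Match passage and ploidy, since HAP1 cells drift toward diploidy.

Wash twice and starve for 20 to 30 min in Met/Cys-free medium with 5% dialyzed serum. Pulse for 10 min with about 100 µCi in 0.6 mL per well, rocking occasionally. That totals nearly 5 mCi, so check your order and room limit, and put charcoal in the incubator. Wash once and add 1 mL warm complete medium with 5 mM methionine and 1 mM fresh cysteine. Stagger the plates on a written schedule, longest chase first, keeping starvation equal and recording actual times.

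At harvest, put the plate on ice, save the medium, rinse gently with cold PBS, and lyse in 1% Triton buffer with protease inhibitors, including pepstatin. Clear and freeze the lysates if you can do the IPs later in an approved area. IP the later media too, because missorted precursor is often secreted.

Run reducing 12% gels and phosphorimage the precursor (about 52 kDa), intermediate (48 kDa) and mature heavy chain (34 kDa). Plot precursor as a fraction of total cathepsin D in each lane, which cancels recovery differences, and estimate a half-time for each culture. Report the difference with its confidence interval. A consistent shift across neighboring time points and all three pairs is persuasive, though publication will need repeats on other days and a rescue or second clone.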